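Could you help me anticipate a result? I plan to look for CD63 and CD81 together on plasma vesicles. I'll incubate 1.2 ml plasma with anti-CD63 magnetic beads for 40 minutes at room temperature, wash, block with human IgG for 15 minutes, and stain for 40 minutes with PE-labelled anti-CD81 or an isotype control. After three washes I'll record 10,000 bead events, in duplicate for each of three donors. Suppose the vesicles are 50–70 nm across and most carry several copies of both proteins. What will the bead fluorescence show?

Let's sketch a 60 nm vesicle on a much larger bead. Capture hides the contact patch, and a bulky PE conjugate will be excluded from some surface around it. To lose the signal, though, we would need nearly all the CD81 hidden on nearly every vesicle. With several copies per vesicle and the outer face exposed, that is unlikely. Each bead also sums many vesicles, so partial masking only dims it.

Now we check whether the isotype cancels the background. Both sets of beads carry the same vesicles and adsorbed plasma proteins, and both receive the IgG block and washes. The antibodies could differ in stickiness or PE loading, but at matched concentrations that should leave only a small offset. Free CD81 is an unlikely source of signal, since it is a membrane protein and would also have to be retained on the beads.

We should therefore expect the anti-CD81 beads to shift clearly above the isotype in all three donors, by an amount that varies with how many vesicles are captured. That supports CD63 and CD81 being present on the same particles. It will not tell us the percentage of double-positive vesicles, because each event is a bead.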